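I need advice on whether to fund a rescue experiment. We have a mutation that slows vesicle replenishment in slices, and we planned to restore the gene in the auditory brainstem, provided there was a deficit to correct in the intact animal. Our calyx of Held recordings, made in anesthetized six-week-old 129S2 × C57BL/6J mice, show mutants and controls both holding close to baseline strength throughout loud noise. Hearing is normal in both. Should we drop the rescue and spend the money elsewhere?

Hold off on cancelling, because this background could hide your deficit. These hybrids have roughly double the spontaneous firing of C57BL/6J, which probably leaves their synapses depressed before any noise arrives. Even controls then show little further decline.

First, extract pre-sound firing rates from your existing traces and see whether the slowest cells weaken most. The explanation is inferred from sparse evidence, so this check is worthwhile.

Then repeat the comparison in pure C57BL/6J littermates, 30–60 days old, with hearing verified. Deliver 400 ms noise bursts at 80 dB SPL, and express maximum EPSP slope during the final 50 ms as a fraction of baseline. Since you suspect replenishment, add second bursts at delays of 40–1280 ms.

Base the decision on neurons firing below 20 Hz at rest, which will be half your sample at best, and report faster ones separately. Quiet controls should drop to about 0.6 and recover with a time constant around 200 ms. If they do, and mutants differ at similar spontaneous and evoked rates, you have a deficit to rescue.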